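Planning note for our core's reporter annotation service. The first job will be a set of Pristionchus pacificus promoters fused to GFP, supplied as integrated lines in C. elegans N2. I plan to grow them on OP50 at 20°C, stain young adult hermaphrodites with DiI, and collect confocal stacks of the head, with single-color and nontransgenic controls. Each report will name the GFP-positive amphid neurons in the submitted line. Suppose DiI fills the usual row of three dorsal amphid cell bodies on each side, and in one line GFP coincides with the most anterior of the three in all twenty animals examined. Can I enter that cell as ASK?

In C. elegans, DiI normally fills six amphid pairs, and the three that form the dorsal row are ASK, ADL and ASI, from anterior to posterior. To call our cell ASK, we need that map to apply, the cells to be in their usual order, and the green signal to be real GFP in the filled cell.

The Pristionchus origin might seem to threaten the map, since dye filling and gene expression differ between the species. But only the promoter comes from Pristionchus. The neurons belong to N2, and our report names cells in the submitted line. Whether the promoter marks the corresponding neuron in its native species is a separate question.

The strongest way to be wrong would be for ADL to sit ahead of ASK, through natural variation, distortion under the coverslip or an effect of the integrated array. Variation or mounting could mislead us in an occasional animal, but hardly in all twenty. An array effect would have to reverse the cells consistently while preserving dye filling and a normal-looking row on both sides, and nothing here suggests so specific a defect. If ASK simply failed to fill, ADL would become the most anterior labeled cell, but we would then see two dorsal cells, and we have three.

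DiI bleeding into the green channel could mimic overlap, although it should affect the other filled cells too, and our single-color controls test for it. The nontransgenic animals cover autofluorescence, while confocal stacks let us distinguish a shared cell body from a neighbor above or below it.

The risk of misidentification is very small, so we can go ahead as planned and enter the cell as ASK in that C. elegans line.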